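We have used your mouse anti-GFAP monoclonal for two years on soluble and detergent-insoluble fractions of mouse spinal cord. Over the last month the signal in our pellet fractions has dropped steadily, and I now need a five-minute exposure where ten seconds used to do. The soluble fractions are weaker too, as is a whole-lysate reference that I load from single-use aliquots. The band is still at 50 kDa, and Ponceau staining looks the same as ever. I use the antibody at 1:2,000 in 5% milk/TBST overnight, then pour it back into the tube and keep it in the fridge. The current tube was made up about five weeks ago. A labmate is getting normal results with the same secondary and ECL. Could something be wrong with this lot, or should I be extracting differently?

Your reused antibody dilution has most likely worn out, since milk spoils and each blot removes antibody. The fading reference argues against extraction, and a steady decline argues against a bad lot.

- Make a fresh 1:2,000 dilution and compare it with the old one on duplicate strips of reference lysate. If the signal returns, reprobe your weak membranes, but rerun anything you need to quantify.
- If both are weak, try your labmate's TBST and milk, then another antibody vial. If only the new vial works, send us the original lot number, storage details and images.
- For reuse, try 3% BSA/TBST with 0.02% sodium azide at 4 °C, for about three uses within two weeks. Wash well, because azide inhibits HRP.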